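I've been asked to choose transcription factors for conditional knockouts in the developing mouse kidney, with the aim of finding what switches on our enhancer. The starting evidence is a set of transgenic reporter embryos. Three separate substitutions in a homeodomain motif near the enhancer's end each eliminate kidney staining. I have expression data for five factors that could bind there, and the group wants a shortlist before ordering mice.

I should test truncations removing the motif and its neighborhood, beside the full-length enhancer, before we order mice. All three substitutions might cause local damage that disables the remainder, sending us after an unnecessary factor. If truncation also reduces staining, the activator search is supported. If staining survives, I'll invert 50–80 bp around the site with and without a substitution. Expression from both would favor disruption, though precedent is thin. Before dropping the candidates, especially without rescue, I'll mutate neighboring sites alone and with the substitution. Increased or restored staining would suggest that truncation hid a real activator by also removing a repressor.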